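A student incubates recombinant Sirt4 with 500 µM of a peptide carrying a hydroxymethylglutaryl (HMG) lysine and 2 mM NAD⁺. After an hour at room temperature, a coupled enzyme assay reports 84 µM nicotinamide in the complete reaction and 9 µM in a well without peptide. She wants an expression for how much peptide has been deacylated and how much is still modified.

Nicotinamide arises when Sirt4 cleaves NAD⁺, before any acyl group leaves the lysine. The reading therefore has three sources: background cleavage (B), completed deacylation (P), and hydrolysis that the HMG peptide stimulates while staying modified (H).

Total nicotinamide = B + P + H.

The well without peptide contains only B, so subtracting it leaves N = P + H. Define the coupling fraction as f = P/(P + H). It follows that P = f × N, and that remaining substrate = starting peptide − f × N.

For acetyl peptide, H is negligible and f is near 1. For HMG peptide, H can exceed P, and f is provisionally 0.4. Here N is 75 µM, which implies about 30 µM product and 470 µM substrate. Equating N with P would overstate product about 2.5-fold.

The value 0.4 rests on little evidence and may depend on sequence and conditions. To obtain her own, the student should quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid, quantify both peptide forms by HPLC against standards, and divide P by N for that same hour.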